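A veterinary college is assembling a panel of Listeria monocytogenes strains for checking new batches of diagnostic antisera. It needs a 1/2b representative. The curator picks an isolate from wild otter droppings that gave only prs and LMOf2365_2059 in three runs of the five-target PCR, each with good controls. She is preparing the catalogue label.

**1. Which serotypes could this isolate have?**

Besides 1/2b, 3b or 7, it could be 4b lacking LMOf2365_1900, or 1/2a that has lost lmo0737 and gained LMOf2365_2059.

**2. Why do three matching runs leave this open?**

Each run correctly detects the same genes, but strains can gain or lose those genes without changing their antigens.

**3. What must precede labelling?**

She should obtain full O and H serology with validated antisera, or cluster its core genome with references of known serotype, identifying both lineage and clone. Until then, its serotype is unconfirmed.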